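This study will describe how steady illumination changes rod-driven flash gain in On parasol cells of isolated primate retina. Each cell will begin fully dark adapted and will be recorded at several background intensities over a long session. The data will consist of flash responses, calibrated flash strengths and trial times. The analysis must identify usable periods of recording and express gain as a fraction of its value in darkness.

Averaging dark blocks from across the session could understate every normalized gain and conceal rundown. Weak responses are suppressed in darkness, apparently less so after exposure, even when bleaching is trivial.

The denominator will therefore come solely from dark trials preceding all backgrounds, with flash strength reported. Ratios slightly above one at the dimmest levels will be retained as expected. Stability will be assessed with constant flashes on 0.05 R*/rod/s, presented directly after the dark trials and between test backgrounds. Periods with sustained reference changes exceeding trial-to-trial uncertainty will be omitted.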